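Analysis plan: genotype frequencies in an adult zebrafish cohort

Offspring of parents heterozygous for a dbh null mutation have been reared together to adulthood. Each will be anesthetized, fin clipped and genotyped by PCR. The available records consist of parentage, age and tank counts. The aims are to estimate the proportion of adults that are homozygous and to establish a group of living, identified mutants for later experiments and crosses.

Anesthetic concentration. All fish, beginning with the first, will receive tricaine at 0.08 mg/ml. Homozygous adults survive this concentration but frequently die after the routine 0.16 mg/ml, and they cannot be recognized beforehand. Reducing the dose only after a problem would selectively remove the animals of interest. Smooth early recoveries would offer little assurance, because three quarters of the cohort should have other genotypes.

Procedure and analysis will follow this order.

1. Stock volume will be calculated as target concentration × bath volume ÷ stock concentration. A 400 ml bath requires 8 ml of buffered 4 mg/ml stock and 392 ml of system water.
2. Fish will be immersed individually and clipped upon loss of equilibrium and of the response to a gentle tail pinch, provided gill movement remains regular.
3. Slow induction will not prompt a stronger bath, as intermediate concentrations have not been shown to be safe. Persistently responsive fish will recover unclipped and be referred to the veterinarian.
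4. Clipped fish will pass directly into fresh system water, with gill flushing if breathing weakens. They will be observed until swimming normally, later that day and the next morning.
5. Every fish, including any found dead, will be genotyped. For N fish, the homozygote count will be compared with N/4, with standard deviation √(3N/16). Counting only survivors could make handling losses look like poor viability.
6. Deaths and recovery times will be tabulated by genotype. Deaths clustered in homozygotes after clipping will trigger a review of the procedure.

Subsequent breeding. Heterozygotes will maintain the line, because homozygotes sometimes die during or just after mating. Crosses requiring homozygotes will include reserves, minimal handling and a check afterward.

Limitations. The concentration is a working value from one laboratory, with no dose-response curve or known mechanism. Step 6 provides the local check. It will not be assumed to suit larvae or longer surgery.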